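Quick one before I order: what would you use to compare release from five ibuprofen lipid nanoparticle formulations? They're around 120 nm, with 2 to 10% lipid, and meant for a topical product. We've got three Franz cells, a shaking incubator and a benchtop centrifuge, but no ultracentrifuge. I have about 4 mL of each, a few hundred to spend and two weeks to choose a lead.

I'd use dialysis bags in the shaking incubator, which lets you run all five in triplicate at once. Order 12 to 14 kDa regenerated cellulose tubing, clips and 18 wide-mouthed 100 mL bottles.

1. Assay each formulation, soak the tubing and load 0.5 mL per bag, keeping bag lengths equal. Include three bags of ibuprofen solution.
2. Shake in 50 to 100 mL of pH 7.4 phosphate buffer at 32 °C and 100 rpm, keeping complete release below about 0.2 mg/mL.
3. Withdraw and replace 1 mL at 0.5, 1, 2, 4, 6, 8 and 24 hours. Measure near 222 nm by HPLC, or by UV with drug-free particle blanks.
4. Extract the bags and their contents separately with methanol to check recovery, since losses that rise with lipid can mimic slow release even when the solution crosses quickly. If a slow formulation also has a longer lag and more drug in the tubing itself, recheck the ranking on another membrane material.
5. In week two, run the best two in triplicate on the Franz cells, using 0.3 mL per cell, and choose on release and physical stability.

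That uses about 2.5 mL of each finalist, leaving enough for a repeat.

If the formulations all track the solution, release is too fast for dialysis to distinguish. In that case, choose on entrapment and stability, measuring free drug with 30 kDa centrifugal filters checked for ibuprofen binding. Add a small pack to this order, because your centrifuge won't reliably pellet 120 nm lipid particles.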